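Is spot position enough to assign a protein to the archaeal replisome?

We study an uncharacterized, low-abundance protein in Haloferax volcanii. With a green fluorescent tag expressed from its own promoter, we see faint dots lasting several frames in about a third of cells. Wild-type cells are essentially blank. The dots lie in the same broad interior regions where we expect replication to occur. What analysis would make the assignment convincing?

Accepted answer: Start with a new strain, because the tag alone might produce that picture. In bacteria, weakly expressed free fluorophore can appear stationary at plausible fork sites in nearly a third of cells, even with blank wild-type controls. The evidence is mixed and may not transfer to archaea, so test it directly.

1. Remove your protein's coding region from the fusion, retaining the tag, promoter and translation signals. Compare growth and brightness.
2. Count persistent dots separately from fleeting ones in both strains. Only an excess over the tag alone, clearly larger than variation between independent experiments, supports binding.
3. Repeat in cells confirmed to be non-replicating. An excess that survives could reflect slow diffusion or nonspecific DNA binding.
4. Establish sensitivity using tagged replisome components with known copy numbers. A negative result leaves fewer copies, brief visits and rarely occupied forks possible.

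Position cannot substitute for these steps. Along a cell axis, chance overlap is window length divided by nucleoid length, so broad regions will capture most dots regardless of their origin.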